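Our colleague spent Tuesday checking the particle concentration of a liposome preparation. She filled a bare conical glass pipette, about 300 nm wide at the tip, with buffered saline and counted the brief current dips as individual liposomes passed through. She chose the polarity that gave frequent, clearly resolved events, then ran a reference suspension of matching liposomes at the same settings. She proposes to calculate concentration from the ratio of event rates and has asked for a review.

The choice of polarity is sound. It would deserve a second look if the signal came from a switching aptamer layer lining a narrow, rectifying tip. In that arrangement, binding changes both the layer's charge density and, apparently, its permeability to ions. The two contributions tend to cancel in the direction that conducts better, so the sensor should be read in the direction that conducts less.

Her pipette is bare, however, and each dip occurs because a liposome briefly displaces electrolyte in the opening. This is physical blockage, with no DNA layer to swell or shrink and therefore no such cancellation to avoid. Choosing the voltage that delivers particles and separates their pulses from noise is the right approach.

She should proceed as proposed. Apply one detection threshold to both recordings, divide each event count by its recording time, and multiply the reference concentration by the sample rate divided by the reference rate. The ordinary checks for a steady baseline and nonoverlapping pulses are sufficient, and nothing needs repeating at the opposite polarity.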